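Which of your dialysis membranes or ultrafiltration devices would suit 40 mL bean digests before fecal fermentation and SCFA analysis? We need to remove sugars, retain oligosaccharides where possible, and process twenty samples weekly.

I don't sell equipment, but I'd choose cellulose ester dialysis tubing with a 100 to 500 Da cutoff, such as Spectra/Por Biotech CE. It gives you the best chance of keeping raffinose, stachyose and verbascose (504 to 829 Da) while glucose escapes. The cutoff isn't sharp, so expect some raffinose loss and slow removal of sucrose and maltose.

Allow about 20 cm of 31 mm flat width tubing per digest, leaving room for swelling. Rinse out the preservative, clamp the ends and dialyze against 4 L of stirred water at 4 °C for about 48 hours, changing it twice daily. Two batches of ten cover your week. Freeze-dry the whole retentate, including solids.

Starch digestion leaves plenty of maltose, so convert it to glucose with amyloglucosidase first. Check that the enzyme spares raffinose, and avoid invertase, which attacks it.

If too much sugar remains, 500 to 1,000 Da tubing clears it faster but loses more oligosaccharides. I'd skip centrifugal ultrafilters, since bean solids clog them and the usual 3 kDa membranes pass these oligosaccharides.

Before ordering in bulk, run one digest and measure glucose, maltose, raffinose and stachyose before and after. If losses are unacceptable, add pure oligosaccharides back to their original levels. Include an enzyme-only digest as your fermentation blank. That blank can't correct for any bean acids left after dialysis, so sample every culture right after inoculation and subtract its own starting acids before comparing it with the blank.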